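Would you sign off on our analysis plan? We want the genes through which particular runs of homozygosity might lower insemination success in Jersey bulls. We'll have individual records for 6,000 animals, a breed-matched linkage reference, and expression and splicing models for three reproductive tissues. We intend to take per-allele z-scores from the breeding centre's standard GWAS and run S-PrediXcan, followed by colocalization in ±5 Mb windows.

Borrowed summary statistics bring along the assumptions of the model that made them, and these assume a different response from the one you're seeking. An average effect per unit is a faint measure of something that happens only when two units meet, since most units may occur alone and do nothing.

Harm from homozygous stretches points towards recessive alleles. At a frequency of 0.1, nine in ten copies sit in heterozygotes, and a per-allele test of a fully recessive effect keeps only about 18% of the chi-square signal. All three tissues would be judged against the same diminished scores, so three negative results could look like convincing grounds for excluding a real gene.

Before I sign, ask the centre to rerun its mixed model with the codings 1/0/0 and 0/0/1, for variants with more than about 30 bulls in the tested homozygote class. Request one file holding the lower-P coding for every variant, significant or not, with 1/0/0 signs switched to refer to the alternate allele.

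If that file gives taller peaks, make it the input to both S-PrediXcan and colocalization at those loci. Your dosage-based models can stay, because an additive change in RNA is compatible with a recessive loss of fertility. However, your linkage reference will only approximate the correlations between recessive tests, and selecting between codings flatters the P values. Check the off-peak statistics for inflation, and require PP.H4 above 0.8 for every gene you name.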